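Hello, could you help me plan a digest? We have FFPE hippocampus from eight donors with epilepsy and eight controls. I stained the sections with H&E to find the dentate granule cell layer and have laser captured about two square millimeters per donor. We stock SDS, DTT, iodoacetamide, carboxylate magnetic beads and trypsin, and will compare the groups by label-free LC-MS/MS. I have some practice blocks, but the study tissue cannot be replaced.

The decision that matters most is to wash your proteins on the beads before they meet DTT or iodoacetamide. Standard SP3 protocols put those reagents into the lysate, which with H&E tissue can sacrifice up to four fifths of your peptides. Eosin is probably responsible. With washing first, expect roughly what unstained tissue would give.

1. Extract and heat to de-crosslink in 2% SDS, 300 mM Tris, pH 8. Make sure the buffer contains neither DTT nor iodoacetamide.
2. Clear the lysate and add 200 µg of beads per microdissected sample.
3. Add 2.5 volumes of acetonitrile, giving about 70%, and shake for 10 minutes.
4. Collect the beads on a magnet and discard the liquid. Give them two washes in 70% ethanol and one in acetonitrile.
5. Take them up in 80 µL of 50 mM ammonium bicarbonate. At this point, reduce with 10 mM DTT for 45 minutes at 50 °C.
6. Let the tubes cool, and alkylate with 20 mM iodoacetamide for 45 minutes at 22 °C, away from light.
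7. Add trypsin at 1:50 enzyme to protein and leave overnight at 37 °C. Follow with an equal dose for four hours.
8. Remove lingering SDS by adding formic acid to 1% and then acetonitrile to 95%. Putting the acid in first improves recovery considerably. Bind for 10 minutes, wash with acetonitrile and elute in 2% DMSO.

The evidence is narrow and the mechanism unconfirmed, so rehearse on your practice blocks. Take matched stained and unstained sections from several donors through both orders. Assay the peptides fluorometrically and divide stained by unstained yield for equal tissue amounts. You want a ratio near one when washing comes first. Also compare missed cleavages and check that profiles group by donor rather than stain. Protein counts alone will mislead you, because they stay similar when equal peptide masses are injected.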